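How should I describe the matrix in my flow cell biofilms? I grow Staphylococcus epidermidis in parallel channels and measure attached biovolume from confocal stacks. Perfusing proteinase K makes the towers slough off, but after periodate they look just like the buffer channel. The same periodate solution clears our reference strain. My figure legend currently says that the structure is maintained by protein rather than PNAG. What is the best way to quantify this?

Add channels treated with dispersin B before you finalize that legend. This enzyme cuts PNAG, so it directly tests whether the towers need it.

Periodate can leave PNAG-dependent S. epidermidis biofilms standing. The likely reason is that it opens sugar rings while the backbone stays continuous, and imaging is as vulnerable to that as plate staining. Your reference may come off while another PNAG-dependent strain stays put. The protease result shows a need for protein, but the same towers may also need PNAG.

1. Grow replicate channels to a biovolume well above background, including known PNAG-dependent and PNAG-independent strains. Rinse and image them.
2. Apply dispersin B at 20 µg/ml for 30 minutes at 30°C. This is a plate recipe, so confirm that it detaches your PNAG-dependent control in the device.
3. In separate channels, apply proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
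4. Run matched buffer channels with identical flow and rinsing, since shear also removes biomass.
5. Image again and divide each background-corrected biovolume by its starting value. Using these fractions, calculate removal as 100 × (1 − treated/control), and compare it with variation between channels.
6. Check production in cells from untreated channels. Boil equal amounts for five minutes in 0.5 M EDTA, digest the supernatant with proteinase K, and probe a dot blot with anti-PNAG antibody.

If both enzymes bring the towers down, write "mixed PNAG and protein matrix". If only the protease does, a negative blot supports your legend, while a positive blot means PNAG is present without a demonstrated structural role.

Experience with periodate is inconsistent, and some groups see no resistance. Keep a periodate channel in the run to see whether it disagrees with dispersin B in your system.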